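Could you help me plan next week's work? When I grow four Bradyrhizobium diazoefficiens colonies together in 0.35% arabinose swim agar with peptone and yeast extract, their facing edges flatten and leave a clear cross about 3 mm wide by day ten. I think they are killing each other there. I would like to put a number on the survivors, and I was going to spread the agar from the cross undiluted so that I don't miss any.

Dilute it heavily, because that cross may hold about 10⁸ CFU/ml and would give you a lawn. Even clear agar 4 mm outside the colonies can hold 10⁷, about 100 times what an exponential fall from the visible rim suggests. Thin agar hides cells, and swimmers appear to outrun visible growth.

1. Collect outer clear agar first, then the cross, an edge and a centre. Take blank agar from an uninoculated dish.
2. Disperse 100 µl of each in 900 µl of sterile diluent with 30 seconds of vortexing, 10 minutes of shaking and another vortex.
3. Spot 20 µl in triplicate at overall dilutions of 10⁻² to 10⁻⁶, going to 10⁻⁸ for turbid samples.
4. After about five days, divide colonies per drop by (0.02 ml × overall dilution). The cross should be countable near 10⁻⁵.
5. Stain some of the cross for live and dead cells, and move some into fresh medium. Mostly live cells that resume growing would favour suppression over killing.

These densities are approximate and come from one strain, so keep the full range on your first run.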